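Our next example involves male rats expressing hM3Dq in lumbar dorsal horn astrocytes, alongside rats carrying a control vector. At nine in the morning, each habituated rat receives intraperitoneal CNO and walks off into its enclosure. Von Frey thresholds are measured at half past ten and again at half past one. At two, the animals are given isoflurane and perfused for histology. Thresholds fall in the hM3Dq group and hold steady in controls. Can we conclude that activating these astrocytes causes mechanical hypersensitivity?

Look at the clock: the isoflurane comes five hours after the CNO, when testing is already over. Anesthesia matters when it covers the first minutes of astrocyte activation. Touch and movement in that period appear to make nociceptive synapses strengthen, and without that input they weaken, so hypersensitivity can fail to develop. These rats spent those minutes walking around. We therefore analyze as usual. Take each rat's change from baseline and compare the hM3Dq group with the controls. If that difference holds up, then yes, activation caused mechanical hypersensitivity.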